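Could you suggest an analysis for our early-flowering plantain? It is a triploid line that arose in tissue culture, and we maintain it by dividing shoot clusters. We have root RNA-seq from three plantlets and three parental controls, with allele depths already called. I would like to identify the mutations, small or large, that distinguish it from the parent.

Compare each plantlet with the parent individually. Cultured plantlets can be chimeric or carry different deletions, so pooling them or demanding agreement can hide even the predominant one.

At well-covered sites heterozygous in all controls, look for complete or partial allele loss running through adjacent genes. Keep runs seen in just one plantlet, because they may still be common. Genotype those regions in DNA from dozens of plants and several organs, alongside the parent, and check copy number. Require all three plantlets to agree only for your separate list of point markers.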